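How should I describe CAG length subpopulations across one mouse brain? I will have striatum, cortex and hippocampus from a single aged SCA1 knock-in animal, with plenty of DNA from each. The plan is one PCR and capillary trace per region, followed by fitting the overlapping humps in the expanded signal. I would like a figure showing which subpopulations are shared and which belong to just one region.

First find out how different two traces from the same region look. With one reaction each, you cannot separate a regional difference from a difference between tubes.

In the striatum of R6/1 Huntington's mice, local peaks change somewhat in position and height from one PCR to the next, although the pattern stays periodic. That happens with roughly 10,000 genomes in the reaction, possibly because only a small share of them amplify. Your locus and tissues could be steadier or noisier, so measure it in your own material.

1. Decide how small a regional difference in peak position or height you would want to interpret.

2. Take one broadly expanded extract, such as the striatal one, and set up six to eight independent PCRs at your normal input. Reinjecting one product will not do, since that leaves out the amplification.

3. Size and fit all the products with the same settings. Note whether each hump recurs, and calculate the standard deviation of its position and height.

4. If the humps recur with scatter comfortably below your threshold, use one reaction per region and repeat an occasional one.

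5. If they do not, I would try a minimum of three to five PCRs per region, with no promise that this will be enough. Give each its own capillary run and fit. Calculate (s/d)², with s the standard deviation from step 3 and d the standard error you need, and use that count if it is higher.

6. Match humps across reactions, and tabulate mean position, mean height, both standard deviations and how many reactions showed each. Flag the erratic ones.

A hump that appears in only some cortical reactions is poor evidence of a cortex-specific population, even if your hippocampal trace lacks it. With one brain you also have no group average to fall back on. Run the striatal replicates first, and label a subpopulation as regional only where the difference clearly exceeds the scatter.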